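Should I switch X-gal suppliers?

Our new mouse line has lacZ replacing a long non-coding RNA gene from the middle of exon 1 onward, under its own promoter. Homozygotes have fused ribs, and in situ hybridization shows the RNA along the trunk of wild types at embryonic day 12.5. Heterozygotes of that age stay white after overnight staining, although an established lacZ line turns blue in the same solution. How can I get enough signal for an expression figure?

New X-gal is unlikely to help. Your positive control stains and the RNA is present at that age, which makes the allele the main suspect.

A replacement can disable a gene without reporting it, even with the promoter intact, so the fused ribs are no reassurance. Hotair is the known example: its near-complete replacement and its exon 2 replacement both change the tail vertebrae, but only the latter shows where the RNA is made. The first exon or intron may hold necessary regulatory or splicing elements. That explanation is unproven, and one gene cannot tell us how often this happens. Many exon 1 reporters are fine.

Check your breakpoints and confirm that lacZ has its own start codon and Kozak consensus. Then stain about five heterozygotes for up to 24 hours with wild-type littermates and your established line. If they remain white, record no specific staining and use the in situ hybridization for your figure. Keep this line for the rib work. If you need a reporter, build and validate a second allele that retains exon 1 and intron 1.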